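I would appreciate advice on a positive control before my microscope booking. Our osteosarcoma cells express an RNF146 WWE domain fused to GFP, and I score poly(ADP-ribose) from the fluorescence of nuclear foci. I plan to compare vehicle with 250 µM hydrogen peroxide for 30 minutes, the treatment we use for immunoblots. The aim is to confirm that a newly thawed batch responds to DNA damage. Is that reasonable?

Your foci form as GFP-tagged WWE domains gather on poly(ADP-ribose), and their light comes from excitation by the microscope. Peroxide above roughly 50 µM becomes a concern when WWE sensors rely on reassembled luciferase, whose output it can suppress. Your probe uses no luciferase, so that limit does not apply.

Go ahead with 250 µM for 30 minutes. Image treated and vehicle cells with identical, nonsaturating settings, and compare focus intensity per nucleus across replicate wells. Include wells pretreated with a PARP inhibitor. An increase that the inhibitor prevents confirms that the batch responds.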